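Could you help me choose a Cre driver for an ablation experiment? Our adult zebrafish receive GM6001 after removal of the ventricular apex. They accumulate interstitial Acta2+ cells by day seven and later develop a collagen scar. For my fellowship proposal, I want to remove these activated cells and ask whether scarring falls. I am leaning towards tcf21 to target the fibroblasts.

Identify the cells first, because a fibroblast driver could miss them. These extra Acta2+ cells lack a col1a2 fibroblast reporter, while fibroblasts responding to resection induce postnb and fn1a/b without detectably raising acta2. The identity evidence involves just one reporter, so co-stain tcf21 lineage-traced hearts for Acta2 at day seven. Exclude vessel-associated cells and divide double-positive cells by all Acta2+ cells. If fibroblasts label efficiently but that fraction approaches zero, reject this driver. In the proposal, avoid "myofibroblast-like", leave the scar's source open, and assess activation through fibroblast postnb and fn1a/b.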